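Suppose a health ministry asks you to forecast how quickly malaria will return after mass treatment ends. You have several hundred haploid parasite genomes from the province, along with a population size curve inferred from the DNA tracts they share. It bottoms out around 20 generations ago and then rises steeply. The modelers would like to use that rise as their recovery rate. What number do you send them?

Send none yet, because that recovery may never have happened. Immediate relatives share tracts whose ancestor lived less than 1.5 generations ago, and these can help carve a valley into an IBDNe curve at just that spot. Perfect tract detection would not protect you.

Some of you will suggest raising the minimum length to 4 cM. But siblings share long tracts! You would keep those and throw away your information about older generations.

Stay with hmmIBD at 2 cM. Simulate a smooth history with your sample size, recombination rate and marker density, saving the genealogies. Fit it with and without the very young tracts. Expect their removal to shrink the valley considerably, but see for yourselves, because laboratories disagree on how well this holds.

Field tracts carry no dates, so there you can only prune by the fraction of the genome shared. Try several thresholds down through one half and one quarter, calibrating this unvalidated substitute in your simulation, since overdoing it can inflate recent sizes. Then send the broad trend, and ask for prevalence surveys before anyone fits a recovery.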